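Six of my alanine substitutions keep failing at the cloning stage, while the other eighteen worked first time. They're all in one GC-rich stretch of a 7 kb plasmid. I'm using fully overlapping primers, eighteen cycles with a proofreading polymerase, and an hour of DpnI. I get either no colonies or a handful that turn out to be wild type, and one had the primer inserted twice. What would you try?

I'd redesign those six primer pairs so that they no longer overlap fully. Complementary GC-rich primers tend to anneal to each other instead of the template, giving little product and sometimes the tandem insertion you saw. The few wild-type colonies are probably just background from a failed amplification, and your eighteen successes suggest the cells and DpnI are fine.

My first choice is back-to-back primers with the mutation in just one, which amplify exponentially. The product is linear, so it needs kinase and ligase as well as DpnI. To avoid ligation, use partially overlapping primers instead, sharing about 15 bases at their 5′ ends, with at least 10 to 15 unshared bases at each 3′ end.

The other likely problem is incomplete melting of the template. Use Q5 with its GC enhancer, or Phusion in GC buffer with 3 to 5% DMSO, and 1 to 10 ng of plasmid per 25 µL. Start at 98 °C for two minutes, then run 25 cycles of 98 °C for 15 seconds, annealing for 20 seconds and 72 °C for four minutes. Try an annealing gradient from 60 to 72 °C on one mutant first. While waiting for new primers, you can retry the old ones with DMSO or 1 M betaine.

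Run 5 µL on a gel before transforming. With the new primers, no 7 kb band means the PCR still needs work, while a clean band without colonies points to ligation or transformation. Carry a no-polymerase control through too. If it gives colonies, reduce the template and extend DpnI to two hours. Sequence three colonies per mutant, then get whole-plasmid sequencing on the keeper, checking the junction for missing bases.

If one round of this fails, order synthetic fragments with the stretch recoded to lower its GC content, and insert them by Gibson assembly with the overlaps outside that region.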